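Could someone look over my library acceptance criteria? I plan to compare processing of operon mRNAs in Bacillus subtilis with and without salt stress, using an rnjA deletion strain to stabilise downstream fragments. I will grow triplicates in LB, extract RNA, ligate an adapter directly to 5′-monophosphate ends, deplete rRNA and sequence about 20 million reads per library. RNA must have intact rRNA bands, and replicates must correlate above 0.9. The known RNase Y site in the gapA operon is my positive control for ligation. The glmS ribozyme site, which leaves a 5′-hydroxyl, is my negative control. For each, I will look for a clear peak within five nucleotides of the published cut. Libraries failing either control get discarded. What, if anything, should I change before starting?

The ligation needs a 5′-monophosphate, so the gapA cut should give a peak and the freshly cleaved glmS end should not. But both controls are being read in a strain lacking RNase J1, which changes how much of each fragment is present.

For gapA that helps, since the downstream product should persist, and 20 million reads ought to be ample. Incomplete 16S maturation may alter the rRNA bands slightly, but should not resemble general degradation. A correlation of 0.9 is reasonable within each condition, although abundant ends will dominate it.

The glmS fragment worries me more. Cells growing in LB should have enough glucosamine-6-phosphate to drive substantial self-cleavage, and J1 normally clears the product. If its lifetime rises from a minute or two to something approaching a doubling time, it could accumulate thirtyfold or more.

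That large pool also has much longer to acquire a phosphate. Removal of a nucleotide or two by another nuclease, perhaps J2, could leave a ligatable end inside the five-nucleotide window. I do not know that rate, but suppose only one percent converts. Thirtyfold accumulation would then give about a third as many ligatable ends as the entire normal fragment pool. Against a nearly empty local background, that could be a clear peak in a perfectly good library.

Narrowing the window would not exclude phosphorylation of the original end. Salt could also change cleavage and growth rate, so this rule might discard one condition preferentially. A peak alone cannot separate faulty chemistry from real ends made in the cell.

I would keep the other criteria and replace the glmS discard rule with a synthetic spike-in pair, one 5′-phosphorylated and one 5′-hydroxyl, with matching ends and distinguishing internal barcodes. I would add equal amounts before ligation and require at least fiftyfold preference for the phosphate. I am unsure whether glmS will actually peak, but confident that it is an unsafe basis for rejection.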